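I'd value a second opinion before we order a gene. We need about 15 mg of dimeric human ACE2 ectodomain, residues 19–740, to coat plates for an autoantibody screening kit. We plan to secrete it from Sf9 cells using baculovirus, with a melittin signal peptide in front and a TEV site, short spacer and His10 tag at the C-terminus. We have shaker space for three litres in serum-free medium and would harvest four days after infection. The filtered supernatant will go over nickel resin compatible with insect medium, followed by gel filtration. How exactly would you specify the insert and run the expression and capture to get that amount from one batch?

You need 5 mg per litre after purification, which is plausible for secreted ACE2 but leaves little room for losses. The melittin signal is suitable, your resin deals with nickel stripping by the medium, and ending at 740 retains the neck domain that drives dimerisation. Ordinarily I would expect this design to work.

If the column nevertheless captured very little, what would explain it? The product itself could. ACE2 is a zinc carboxypeptidase, which removes C-terminal residues, and your tag would sit exposed to it for four days. It could be secreted well yet lose its tag and pass through the resin. Plate coating needs no activity, so I would disable the enzyme.

The particular mutation and yield are experimental findings, based on limited evidence. T371W obstructs the substrate pocket, preserves the tag and dimer, and gives about 10 mg per litre, enough for your target.

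Order melittin signal, ACE2 19 to 740 with T371W, TEV site, spacer and His10. Infect three litres at two million cells per mL with about 20 mL of P2 stock per litre, without EDTA, and harvest at 96 hours. Load the filtered medium, wash with 50 mM HEPES pH 7.5, 150 mM NaCl and 20 mM imidazole, elute with 300 mM imidazole, and collect the dimer by gel filtration. Before making kits, confirm that positive sera recognise mutant and wild type equally.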